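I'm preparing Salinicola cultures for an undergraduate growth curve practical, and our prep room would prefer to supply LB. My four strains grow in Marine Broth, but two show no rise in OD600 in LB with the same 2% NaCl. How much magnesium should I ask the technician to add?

Most people would reach for magnesium, but vary NaCl first, because the amount a strain needs can change with the base medium. Request 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, keeping 2% as the fallback. This recovers most such failures in Halomonas. It is less certain for Salinicola, so run both levels beside Marine Broth, allow 14 days from frozen stock, and confirm growth by subculturing. Magnesium might also help, but call it necessary only if adding it restores growth.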